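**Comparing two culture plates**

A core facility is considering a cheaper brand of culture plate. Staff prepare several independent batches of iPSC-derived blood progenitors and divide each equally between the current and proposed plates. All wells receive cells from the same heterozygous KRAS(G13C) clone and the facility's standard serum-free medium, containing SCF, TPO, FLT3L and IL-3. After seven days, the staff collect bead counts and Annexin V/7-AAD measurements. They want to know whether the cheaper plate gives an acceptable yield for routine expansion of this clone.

Begin by identifying what differs between the groups. When the difference is KRAS genotype, the cytokines can decide which group wins. Heterozygous G13C progenitors outdo wild type in survival and cycling under SCF plus FLT3L, whereas IL-3 leaves them with the smaller yield. Elevated BCL-xL among the remaining cells does not show that the population survived better. Experience across laboratories is uneven, so readers comparing genotypes should verify the pattern by adding and omitting IL-3.

At this facility, every well contains the same clone in the same medium. An interaction between genotype and cytokines cannot reverse a genotype ranking, because no genotypes are being ranked. A standard paired comparison of the plates is appropriate.

1. Set the acceptance limit before examining the counts. A facility willing to lose a tenth of its yield would choose a ratio of 0.9.
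2. Apply the same bead and viable-cell gates to all samples, and confirm that both plate types were harvested in the same way.
3. Convert events to absolute numbers using cells = viable events × beads added / bead events. Scale up if only part of a well was placed in the counting tube.
4. Average the replicate wells for each plate type within a batch. The batch is the independent unit.
5. Divide the yield in the proposed plate by that in the current plate for each batch. Calculate the mean and confidence interval of the log ratios, then convert back.
6. Examine the Annexin V/7-AAD data with dying cells included, to see whether any shortfall comes with increased death.
7. Accept the cheaper plate if the lower confidence limit exceeds the chosen ratio. If the interval spans that ratio, the data do not yet settle the choice.

The result applies to this clone in its standard medium, which is exactly the use the facility intends.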